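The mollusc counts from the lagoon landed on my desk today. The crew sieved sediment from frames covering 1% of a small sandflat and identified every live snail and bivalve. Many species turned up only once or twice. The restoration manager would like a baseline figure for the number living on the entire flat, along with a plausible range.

My range has to reflect how little we sieved. Fisher's variance plateaus at α ln 2 regardless, giving a standard error roughly three to five times too small here, even with perfect logseries abundances.

From s species, n animals, sieved area a and flat area A, I'll solve s = α ln(1 + n/α). Then ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω).

I'll quote S ± 1.96√[U + (U/α − X + x)²α/(s/α − x)], stating that it assumes the logseries.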